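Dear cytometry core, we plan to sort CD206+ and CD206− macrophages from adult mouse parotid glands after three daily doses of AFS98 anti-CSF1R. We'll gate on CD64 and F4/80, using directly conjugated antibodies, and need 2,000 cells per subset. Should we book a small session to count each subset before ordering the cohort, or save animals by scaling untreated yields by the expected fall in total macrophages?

Residual rat antibody won't be picked up by a secondary reagent, as your panel is directly conjugated.

Our concern is applying one loss factor to a mixture. An overall decline is weighted towards the largest population, and smaller ones may depend on the blocked signal quite differently once mature. Scaling could therefore overstate your minor subset and leave its tubes short, or understate it and cost unnecessary mice.

We suspect this in the parotid because of the neighbouring submandibular gland. Both subsets there need CSF1R to develop, and brief AFS98 markedly depletes the CD11c+CD206− cells, but labs report anything from relative sparing to marked loss of CD206+ cells.

Please book the small session. Bring a few treated and isotype mice on the final regimen, and we'll use beads to count each subset per gland. Keep tissue for F4/80 and CD206 staining to check extraction. Meanwhile, budget for only 5–20% of either subset remaining. Once we have counts, allow a 1.5-fold margin by dividing 3,000 by the lower treated yield per mouse, and round up for mice per replicate.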